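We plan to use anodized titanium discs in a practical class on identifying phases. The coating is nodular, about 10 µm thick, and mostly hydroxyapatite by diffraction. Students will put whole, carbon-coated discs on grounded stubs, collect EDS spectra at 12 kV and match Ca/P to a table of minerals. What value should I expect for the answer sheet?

Charging shouldn't trouble them, since the discs are coated and grounded. The nodules may, because the software converts counts into composition as though the specimen were level and uniform. When it isn't, elements can be over- or under-counted, and their ratio shifts.

On your discs, nodules might absorb extra phosphorus X-rays, or calcium-rich deposits might sit on top, though neither explanation has been tested. The known tendency is upward, so students could get 2 or a little more and wrongly rule out hydroxyapatite.

Don't print 1.67 as the expected reading. Coatings like this can read up to about 0.5 higher face-on than in polished section, and sections agree better with diffraction, on modest evidence. Before the class, cut one disc, mount it in conductive resin and polish it. Run three line scans from metal to resin, and calculate atomic Ca/P from the averages over the coating's outermost 2 µm, excluding voids. That should come nearer 1.67. Put it on the sheet beside your own face-on value.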